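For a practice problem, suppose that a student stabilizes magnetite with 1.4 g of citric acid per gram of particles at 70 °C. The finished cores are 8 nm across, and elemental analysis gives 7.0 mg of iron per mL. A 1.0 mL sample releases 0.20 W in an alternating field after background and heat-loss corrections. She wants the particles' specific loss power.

The usual calculation converts all the iron into 10 mg of oxide and gives 20 W/g. Its flaw is that warm citric acid leaves dissolved iron and ultrasmall fragments, which register in the analysis but supply almost no heat.

**1. What should she measure to obtain the right mass?**

She needs the finished fluid's spontaneous moment. She should freeze a known aliquot, record moment up to about 5 T, subtract water and holder, and extrapolate the linear high-field portion to zero field. Using the 5 T reading would include paramagnetic iron.

**2. If 0.10 mL gives an intercept of 2.5 × 10⁻⁵ A·m², what is the specific loss power?**

Dividing by 50 A·m²/kg, a suitable magnetization for these cores, gives 0.50 mg of magnetic oxide. The heated sample thus holds 5.0 mg, and the answer is 0.20/0.0050 = 40 W/g. It scales directly with the assumed magnetization.

**3. How does elemental analysis still help?**

It gives the magnetic fraction, 0.70 × 5.0/7.0 = 0.50. The same particles dispersed without citrate should give nearly one. Otherwise, she should reconsider her assumed magnetization and calibrations.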